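Why should a small head make a brain scan look healthier? Dopamine transporter scans are often stretched to a template and scored from a fixed number of the brightest voxels. Stretching leaves small-headed people with an oversized target region, so only its bright core is sampled, and binding reads high.

Psychologists meet something similar when they score how well people learn to ignore a distracting location. Easily distracted people have more distraction to overcome, so they look like better learners. In both cases, a trait nobody meant to measure lifts the score.

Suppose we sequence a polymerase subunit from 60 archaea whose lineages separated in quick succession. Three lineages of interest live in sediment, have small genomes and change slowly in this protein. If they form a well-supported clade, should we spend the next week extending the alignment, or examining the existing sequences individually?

Support for a group also has an unintended input, and whoever has most of that input can be singled out. For head size or distractibility, read retention of ancestral residues. As faster archaea are drawn together, our three may be left behind looking like relatives. The evidence for this is thin, so treat it as a suspicion, but extra sites could strengthen such a bias.

So examine the sequences, and rank their divergence without using the tree. Count unique substitutions at nearly invariant columns. Then add 100 random sequences separately and see where parsimony puts them, since they tend to join divergent branches. Remove whatever attracts at least 5%, and repeat about four times. If our three keep coming last on both measures, we cannot distinguish their clade from artifact, and should seek shared indels or other genes.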